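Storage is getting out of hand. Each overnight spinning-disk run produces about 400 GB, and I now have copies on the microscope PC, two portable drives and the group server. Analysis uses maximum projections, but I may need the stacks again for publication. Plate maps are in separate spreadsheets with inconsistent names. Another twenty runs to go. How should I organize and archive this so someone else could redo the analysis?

Keep one authoritative copy of the raw stacks on the group server and one independent backup, ideally in your institution's archive. Keep the stacks because projections can be regenerated, whereas depth information cannot. Twenty more runs means 8 TB per copy, so ask IT now about quota and whether the server is really backed up.

Give each run an ID, such as 2025-03-14_run07, and a folder containing:

- Raw files in their native format, made read-only. Keep the original filenames, since renaming can break multi-file datasets.
- A plate map as a CSV, with one row per well and fixed columns for run ID, well, cell line, construct, treatment, dose, units and replicate.
- Projections saved as losslessly compressed OME-TIFFs at the original bit depth.
- Results, with the exact scripts, settings and software versions that produced them.
- A short README covering acquisition settings, which positions belong to which wells, exclusions and the steps to rerun the analysis.

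Keep one index spreadsheet listing each run, its storage locations and the figures it supports. Convert the old plate maps first, while you still remember what the names mean, and retain the originals.

After each run, copy the data with rclone or a similar tool, verify both copies by checksum, and only then clear the microscope PC. Compare your existing copies the same way before deleting any, as they may not all be complete. The portable drives can then hold working projections, which for 20-slice stacks would be about 20 GB per run.

If server space is tight, leave only projections and analysis there and keep two separate raw copies in tape or cold cloud storage, checking retrieval fees first. Lossless compression often saves a third to a half.

Finally, ask a colleague to reproduce one graph from an archived run using only the README. Add whatever they have to ask you, then use that folder as your template.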